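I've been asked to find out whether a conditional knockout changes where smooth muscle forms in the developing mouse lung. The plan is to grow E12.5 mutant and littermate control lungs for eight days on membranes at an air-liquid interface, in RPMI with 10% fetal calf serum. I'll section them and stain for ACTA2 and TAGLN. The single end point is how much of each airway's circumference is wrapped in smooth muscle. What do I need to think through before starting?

Each number I record will come from an antibody labeling cells that have spent eight days outside the embryo. Reading that label as smooth muscle assumes that it still marks the structure it marks in vivo, so I should ask whether that holds in this culture.

For some markers it doesn't. After six to eight days under these conditions, WT1 and ALDH1A2 for mesothelium and KDR for endothelium fail to show their in vivo patterns, even in controls. That judgment comes from images that weren't quantified, but if I were scoring the pleural lining, I could easily blame the knockout for something its littermates also show. I would have to validate those markers against uncultured lungs first, and might have to move that end point out of culture.

My only end point is smooth muscle, though, and ACTA2 and TAGLN both look much as they do in vivo in just this kind of explant. Nothing I'm measuring depends on the markers that fail. An ordinary comparison of mutants and controls will answer the question.

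1. I'll culture lungs from several litters, keeping mutants and littermate controls side by side for the full eight days.
2. I'll fix, embed and section them all alike, sampling comparable airway levels.
3. I'll stain both genotypes together, include my usual section without primary antibody, and confirm that the controls show the familiar bands around the airways.
4. I'll code the slides, image them at fixed settings, and divide the labeled length around each airway by its full circumference.
5. I'll average the airways within each embryo and compare genotypes, counting embryos as the replicates and allowing for litter.

If the mutants consistently have less coverage, I can report altered smooth muscle distribution in the explants. I'm going ahead with ACTA2 and TAGLN as planned.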